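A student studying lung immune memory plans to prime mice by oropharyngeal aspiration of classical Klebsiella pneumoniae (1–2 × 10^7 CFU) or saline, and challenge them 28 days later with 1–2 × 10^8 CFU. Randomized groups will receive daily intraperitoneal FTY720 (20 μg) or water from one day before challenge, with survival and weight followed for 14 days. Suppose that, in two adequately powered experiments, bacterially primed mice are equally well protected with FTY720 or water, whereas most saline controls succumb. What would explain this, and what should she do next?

Let's follow the protection from priming to survival. Priming generates T cells that settle in lymph nodes, circulate or stay in the lung. FTY720 traps those passing through nodes and leaves lung residents working.

Could we have started too late? Blood T cells fall within hours, and 20 μg is roughly 1 mg/kg, a standard effective dose maintained here daily. Some effector memory cells escape, but continued recruitment is unlikely to explain undiminished protection. A blood count at challenge would confirm depletion.

Priming also sends protection down routes the drug leaves open. Plasma cells make antibody that is already in blood and airways by day 28, and alveolar macrophages may remain more responsive. Neutrophils still arrive. Either route could be large enough to rescue a mouse, and our final survival count cannot tell them from resident T cells.

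So we conclude that protection doesn't need fresh lymphocyte egress from lymph nodes. Lung-resident memory T cells are the leading explanation, but remain unproven. Next she should identify them using intravascular CD45 labelling and CD69 staining, then deplete CD4 and γδ T cells, separately and together, in primed mice given FTY720, verifying loss from the lung. Serum transfer into naïve mice would test the antibody alternative.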